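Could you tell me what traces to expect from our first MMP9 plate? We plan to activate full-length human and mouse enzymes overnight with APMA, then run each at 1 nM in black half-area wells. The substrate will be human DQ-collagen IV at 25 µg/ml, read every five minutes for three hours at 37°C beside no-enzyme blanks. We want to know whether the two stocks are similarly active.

You are asking one substrate to report on enzymes from two species. A cleavage signal belongs to the enzyme and substrate together, and proteins that share a name need not accept the same substrates. When one pairing fails, the reader shows exactly what it would show for a dead enzyme.

Your two enzymes are only about 75% identical, and this collagen is an established reagent for the human one. Expect the human trace to climb and the mouse trace to stay with the blank, even if the mouse stock is perfectly active. You could end up discarding good enzyme. The mouse negative is thinly documented and unexplained, so confirm it with your own reagents.

Human and mouse MMP9 aren't interchangeable on human DQ-collagen IV, so make your comparison on something both cleave. Use 25 µg/ml DQ-gelatin for 30 minutes, starting at 0.25 nM human and 1 nM mouse enzyme. Those are only starting points, and don't imply a fourfold difference in activity. Dilute each stock until its initial rate is proportional to concentration, subtract the blank slope, and divide by enzyme concentration.

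If you keep the collagen wells, read them alongside the gelatin. Human signal on collagen together with mouse signal on gelatin places a flat trace in that one pairing. Suspect the mouse stock or its activation only if it fails on gelatin too.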